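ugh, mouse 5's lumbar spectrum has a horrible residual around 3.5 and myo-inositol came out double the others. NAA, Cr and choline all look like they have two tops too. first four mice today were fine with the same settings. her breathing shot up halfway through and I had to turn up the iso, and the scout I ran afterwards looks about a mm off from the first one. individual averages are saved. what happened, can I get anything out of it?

She almost certainly moved when her breathing shot up. That shifted the cord relative to the voxel and shim, so you've summed spectra at two frequencies, giving the double tops. The doubled myo-inositol is probably the fit misreading the distortion around 3.5, so don't use that value.

The first half is probably recoverable. Plot the averages in order, in blocks of 8 to 16 if they're noisy, and find where NAA or residual water jumps. Keep everything before that, drop any corrupted by heavy breathing, then align frequency and phase and refit using a water reference from before the move, or creatine if you have none. Half the averages gives about 70% of the usual signal-to-noise.

I'd discard the second half even if it aligns nicely, because a millimetre is a lot in mouse cord and the voxel was sampling different tissue.

Keep the result if the peaks are single, the residual has gone, and linewidth and fit uncertainty meet your usual limits. If the early averages are split too, suspect earlier movement or a poor shim, and exclude or rescan her. If she's still under and stable, rescout, reposition, reshim and repeat now.

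Before the next mouse, check temperature and iso delivery, and let breathing settle for several minutes before the final scout.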